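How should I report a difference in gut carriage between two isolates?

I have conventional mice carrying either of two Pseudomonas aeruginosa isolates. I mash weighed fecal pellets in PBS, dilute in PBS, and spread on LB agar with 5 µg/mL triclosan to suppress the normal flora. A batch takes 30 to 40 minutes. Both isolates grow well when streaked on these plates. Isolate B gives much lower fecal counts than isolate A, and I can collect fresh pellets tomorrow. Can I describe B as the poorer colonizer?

Recount first. About 30 minutes in PBS can leave P. aeruginosa alive but much less able to form colonies on LB-triclosan agar. Cultures can lose roughly a quarter to three quarters of their count, and fecal counts can be tenfold low or worse. Some strains escape, so the effect can imitate poor colonization. Your streaks skipped the PBS and could not reveal it.

**The change that matters most is to plate PBS samples on Vogel–Bonner minimal (VBM) agar without triclosan.** It selects by metabolism and recovers PBS-exposed cells.

1. Weigh each fresh pellet and homogenize it in 1 mL of PBS.
2. Transfer 20 µL into 180 µL serially, and spread several dilutions on VBM.
3. Plate feces from uninoculated mice to confirm that the flora is suppressed.
4. Check that counts drop about tenfold at each step.
5. Calculate CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).

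If you must keep triclosan, use LB broth for every wash, homogenization and dilution, working quickly with cool samples to limit growth. This works for pure cultures, but you would need to validate it for feces.

To check your choice, process three independent cultures of each isolate in both LB and PBS, with your real timing and temperature. Plate each on plain LB and on your selective agar. Divide the selective count by the plain count, and use a combination that gives a ratio near one for both isolates.

Do not rescue the old numbers with a multiplier. The loss seems to depend on plating density, so a confluent plate can be followed by an almost empty one. The evidence is limited, especially for feces, and the mechanism is unknown, so test saline before assuming it is a safe substitute.

If B remains lower on VBM, you have grounds to report lower carriage.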